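A molecule of 1,3-diaminopropane has two reactive ends, each meant to grip a polymer chain. When it is supplied in excess to acetoacetate polymers, many molecules attach at one end and probably close into rings. The material's softening temperature falls, although its nitrogen content looks right.

Adult lung organoids can be driven toward a gas-exchanging cell type by combining a kinase inhibitor with withdrawal of growth signals. Markers are strong, but the organoids can become unhealthy and hard to separate, for unknown reasons. The inhibitor alone is preferable when live cells are needed.

These cases share a pattern, with no known common mechanism: the strongest treatment satisfies an indirect test while giving a worse product.

**Worked case**

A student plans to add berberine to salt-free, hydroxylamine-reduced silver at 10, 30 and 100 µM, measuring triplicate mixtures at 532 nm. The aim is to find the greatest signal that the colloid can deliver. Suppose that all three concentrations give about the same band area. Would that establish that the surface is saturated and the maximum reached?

Every setting here is a strong one, so a better result under gentler conditions would go unseen. Berberine, like the linker or the differentiation recipe, determines what structure forms, in this case silver aggregates. The flat response is the reassuring indirect test. Accepting it would understate the colloid's capability severalfold.

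In this system, 10–100 µM is a weak plateau beyond a sharp peak near 1 µM. Going too low also fails, since 0.1 µM gives no detectable signal. A monolayer calculation cannot settle the matter, because estimates range from about 0.2 to 5 µM. The student should add 0.1, 0.5, 1 and 5 µM to the series and compare areas at 1242–1308 cm⁻¹ in mixtures of equal age. As overdosed samples also aggregate, the supporting evidence to seek is the strongest extinction band near 700 nm.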